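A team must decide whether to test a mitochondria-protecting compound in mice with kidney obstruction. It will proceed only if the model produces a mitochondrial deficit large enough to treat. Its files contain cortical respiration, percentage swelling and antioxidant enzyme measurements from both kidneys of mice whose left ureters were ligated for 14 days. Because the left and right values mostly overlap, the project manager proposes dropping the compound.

**1. Do these files show that there is nothing to treat?**

No. The right kidney takes on extra filtration and is exposed to circulating injury signals, and after 14 days its mitochondria may be substantially impaired. The files estimate:

Left − right = (left − sham) − (right − sham).

If both sides lost half their respiration, the difference would be zero despite a large deficit. Conversely, a compensatory rise in right-sided antioxidant enzymes could suggest a false treatment target on the left. The team can say only that it detected no difference between sides and cannot distinguish no effect from a bilateral effect.

**2. What experiment should the decision rest on?**

It should rest on a new cohort with concurrent, time-matched sham operations. Prepare sham, obstructed and contralateral samples together and assay equal protein concentrations. Calculate all three contrasts with confidence intervals, keeping each mouse's kidneys paired. Obstructed minus sham is the deficit the compound would have to reduce. Accept the contralateral kidney as normal only where its interval against sham rules out a meaningful change. Evidence for bilateral impairment comes from limited mouse work, so this cohort also checks whether it occurs in the team's strain.

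**3. How should the team choose an endpoint for treatment?**

Repeat those comparisons for every candidate. Measure respiration with both pyruvate plus malate and succinate plus rotenone, because a succinate defect can accompany normal pyruvate respiration and membrane potential.

Examine absolute absorbance at 520 nm as well as the calcium response, (initial − final)/initial. Mitochondria that start swollen may respond little and appear protected. Use EGTA and cyclosporin A controls to see whether low absorbance reflects permeability transition, since purity also affects scattering. Compare recovery, without treating equal recovery as proof of health. Then choose an endpoint with a convincing deficit against sham.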